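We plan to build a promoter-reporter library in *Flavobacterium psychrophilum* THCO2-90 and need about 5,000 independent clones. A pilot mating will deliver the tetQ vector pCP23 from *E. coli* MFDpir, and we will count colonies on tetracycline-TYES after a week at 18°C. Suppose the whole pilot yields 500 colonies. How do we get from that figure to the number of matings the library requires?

Start from what produces a colony. The count is C = T + B, where T is transconjugants and B is recipients growing without the plasmid. The number of matings needed is 5,000/T, so the obvious answer of ten assumes that B is near zero.

In this system, tetracycline plates can carry hundreds of recipient colonies by days 6–7 even when the donor has no plasmid. B could therefore account for almost none or almost all of your 500, and C cannot reveal T.

To make C approximate T, shrink B. Gentamicin selection largely prevents this background. Replace the tetQ coding sequence with the pZXL5 gentamicin marker by Gibson assembly, retain the expression signals, and sequence the construct. Mate donors with and without it, scrape each into 1 mL TYES, and plate equal densities on TYES with 10 µg/mL gentamicin and no diaminopimelic acid. At 18°C, expect transconjugants in about 3–4 days and a blank control.

Confirm clones by plasmid extraction, build the library in the gentamicin vector, and run 5,000/T matings using the yield from this new pilot.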